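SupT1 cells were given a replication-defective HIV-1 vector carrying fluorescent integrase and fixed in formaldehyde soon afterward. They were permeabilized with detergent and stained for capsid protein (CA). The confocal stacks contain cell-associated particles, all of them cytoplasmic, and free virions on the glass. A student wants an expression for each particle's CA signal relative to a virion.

Brightness reflects CA amount times antibody access. Access falls inside nuclei, where CPSF6 coats capsids, and restoring it efficiently in T cells takes both the competitor PF74 and methanol extraction. These particles are cytoplasmic, however, and need no unmasking. Access can be treated as comparable between particles and reference virions, so it cancels in a ratio and the existing stain is suitable.

Outline spots in three dimensions using integrase, subtract background, and calculate:

Relative CA signal = particle's mean CA intensity / average for identically stained virions on glass.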